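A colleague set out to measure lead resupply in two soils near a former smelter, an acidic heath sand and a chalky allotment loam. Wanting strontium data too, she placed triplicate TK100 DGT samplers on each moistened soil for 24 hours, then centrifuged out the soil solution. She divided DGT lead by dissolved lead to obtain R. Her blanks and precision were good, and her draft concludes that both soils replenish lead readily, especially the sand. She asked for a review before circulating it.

The conclusion needs a Chelex deployment before it can stand. The extractant in TK100 is an acid that exchanges its protons for metals, so her samplers may have collected lead that they themselves released. That can lift R to around three to ten times the Chelex value without harming precision. The sand, with little buffering, is the most suspect, although chalk does not guarantee that the loam escaped.

She should run both resins at the same moisture, temperature and duration, and calculate each DGT concentration with the elution recovery appropriate to that resin. If TK100 gives a clearly larger R, the Chelex value is the one to interpret, and a value around 0.2 would mean limited resupply. Until then, her figures are upper bounds, including any below 1. Dividing them by a standard factor would not help, because the excess varies between soils.

Measuring acid buffering and pH at the window and in the bulk soil would test the acidification explanation, which is still an inference. TK100 remains her best choice for strontium and its isotope ratios.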